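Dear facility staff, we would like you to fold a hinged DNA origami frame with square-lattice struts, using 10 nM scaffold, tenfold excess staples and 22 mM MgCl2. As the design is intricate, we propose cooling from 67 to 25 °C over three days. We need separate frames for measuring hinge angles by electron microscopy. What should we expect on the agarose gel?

Thank you for the details. Your program is set generously, with nothing milder to compare it against. Past a certain point, extra drive in an assembly step tends to feed side products. Polymer chemists meet this when surplus short diamine linker gives a network that softens at a lower temperature, probably because linkers curl into rings instead of joining chains.

Your excess would be hours of warmth after folding ends, when completed frames probably stick together. Expect a monomer band, but also slower bands and material in the well, in proportions we can't predict. You might then blame a perfectly good hinge.

Intricacy doesn't imply slow folding. Such designs can finish in 1–4 hours, sometimes largely above 60 °C, and the remaining days seem mostly to build aggregates. We suggest recording light scattering at 350 nm during 1 °C cooling steps of 30 minutes each. We would then denature for 15 minutes at 67 °C, hold only at the steps where intensity rises sharply, each long enough to plateau, and drop straight to 4 °C. This should give a similar monomer band with less above it.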